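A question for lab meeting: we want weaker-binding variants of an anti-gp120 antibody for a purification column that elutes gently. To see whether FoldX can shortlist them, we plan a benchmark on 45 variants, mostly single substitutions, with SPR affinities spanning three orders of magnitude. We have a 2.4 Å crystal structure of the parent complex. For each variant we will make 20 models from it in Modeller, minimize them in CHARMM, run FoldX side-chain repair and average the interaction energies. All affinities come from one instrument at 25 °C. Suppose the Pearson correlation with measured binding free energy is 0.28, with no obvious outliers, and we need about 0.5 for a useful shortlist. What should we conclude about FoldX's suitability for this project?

Three orders of magnitude in affinity correspond to about 4 kcal/mol at 25 °C. That is well above ordinary SPR error, and one instrument at one temperature leaves little reason to blame the measurements. With no obvious outliers, a few failed variants are unlikely to explain 0.28. Sampling matters more, since 45 points give a 95 percent interval from roughly zero to just over 0.5.

The FoldX interaction energy responds to the coordinates it receives, including small overlaps, hydrogen-bond geometry and burial throughout the interface. It cannot tell whether a change came from the substitution or from model preparation. Here every structure has passed through Modeller and CHARMM before being scored.

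For mostly single substitutions, the true structures probably stay close to the parent crystal. Rebuilding and minimizing can move atoms across the whole interface, toward geometry preferred by a different energy function. Shifts of a few tenths of an ångström could change the score as much as the mutation does. Side-chain repair will not restore the backbone, and averaging twenty models reduces random scatter without removing shared bias. Minimization might also relax away the very clashes that signal weaker binding.

The 2.4 Å resolution leaves some side chains uncertain, but is a reasonable starting point. Missing gp120 glycans or interface waters could affect particular sites, though nothing given points to them as a general cause. The preparation touches every variant, and its contribution can be tested without new experiments.

The direct route is to repair the crystal complex once, introduce substitutions with BuildModel on the fixed backbone, and subtract each matched wild-type interaction energy. Most unrelated structural error should then cancel.

I would conclude that this pipeline has not delivered a useful shortlist, while FoldX's own suitability remains unsettled. I would rerun the same 45 variants once by that direct route, with settings fixed beforehand, and adopt FoldX only if the correlation reaches about 0.5. I am fairly sure that rejecting it now would be premature. I expect some improvement, but am unsure it will be enough, because FoldX's own error is substantial relative to this affinity range.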